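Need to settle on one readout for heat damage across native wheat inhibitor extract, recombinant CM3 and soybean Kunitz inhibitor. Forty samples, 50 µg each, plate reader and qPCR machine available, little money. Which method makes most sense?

I'd use SYPRO Orange fluorescence in the qPCR machine, read at 25 °C after your heat treatment. It cheaply reports exposed hydrophobic surface in all three materials. Trypsin inhibition suits Kunitz, but recombinant CM3 may inhibit neither trypsin nor amylase even when fresh, leaving no baseline. Melting temperatures are hard to interpret for mixtures and very stable proteins.

- Use 3 to 5 µg protein in 20 µL with 5× dye, in triplicate, which leaves enough for repeats. Add the dye after cooling, and choose a channel near 470 nm excitation and 570 nm emission, with ROX normalisation off.
- Keep the buffer and cooling time identical, avoid detergents, and subtract a dye-only blank.
- Express each result against that material's own unheated control, because raw signals aren't comparable between proteins.
- Pilot unheated, moderately heated and harshly heated portions of each first. Lipids in the extract can raise the background, and Kunitz can refold on cooling, so little change may be a real result.
- Watch for cloudiness, since precipitation can lower the signal and make severe damage look mild.

If the pilot shows high background or precipitation, switch everything to soluble protein remaining. Spin at about 16,000 g for 15 minutes and assay the supernatant by BCA. That is robust but misses soluble, misfolded protein. Either way, report the result as structural damage, since neither method establishes loss of inhibitory activity.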